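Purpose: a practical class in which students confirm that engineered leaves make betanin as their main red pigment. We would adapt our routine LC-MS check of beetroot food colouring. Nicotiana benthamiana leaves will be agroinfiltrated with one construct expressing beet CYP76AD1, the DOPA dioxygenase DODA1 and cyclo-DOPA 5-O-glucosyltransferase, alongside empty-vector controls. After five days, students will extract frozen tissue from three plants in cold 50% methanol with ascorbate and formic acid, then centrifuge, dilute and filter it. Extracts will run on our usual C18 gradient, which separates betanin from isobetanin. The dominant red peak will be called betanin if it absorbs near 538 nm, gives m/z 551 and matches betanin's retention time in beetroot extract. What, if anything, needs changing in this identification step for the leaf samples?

The method is moving from beetroot to leaves, so the issue is whether anything in leaf extract could imitate betanin or hide it. Absorbance near 538 nm and m/z 551 would not suffice alone, because isomers share both. The most likely is isobetanin, which the gradient already separates. Another is gomphrenin I, which carries its glucose at position 6 and could conceivably arise through a host enzyme. However, the construct supplies a 5-O-glucosyltransferase, so a false identification would require a host activity to outcompete the overexpressed enzyme and its product also to coelute with betanin. Moving the glucose changes retention on C18, making that combination remote.

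Leaves also bring chlorophyll, phenolics and alkaloids, and infiltration may induce stress pigments. Chlorophyll is poorly extracted in 50% methanol and is retained far longer, while the major phenolics and alkaloids do not absorb at 538 nm. Anthocyanins could absorb there, but would also have to match the mass and retention time, and any induced by infiltration would appear in the empty-vector controls. Colourless compounds could suppress ionisation more in leaves than in beetroot, but the dominant red peak is picked out by absorbance, and the ion need only be detectable.

Sample preparation is the other difference. Methanol in the injected sample can distort an early peak, but the extracts are diluted, and any remaining effect should show as a broad or mismatched peak rather than a convincing false match. Selective pigment loss could change which peak dominates, but cold, mildly acidic extraction with ascorbate limits oxidation and epimerisation. The leaves may also make betaxanthins or unglucosylated betanidin. The former are yellow, and the latter gives m/z 389 at a different retention time, so neither would pass as betanin.

The three criteria together, with beetroot as the reference and empty-vector leaves as the background, support the claim the students are being asked to make. The identification step needs no change, and the class should go ahead as planned.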